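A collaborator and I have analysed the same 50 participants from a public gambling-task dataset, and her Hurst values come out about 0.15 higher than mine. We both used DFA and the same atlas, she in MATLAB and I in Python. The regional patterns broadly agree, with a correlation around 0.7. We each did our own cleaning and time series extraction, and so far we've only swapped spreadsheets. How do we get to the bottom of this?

Swap the exact series going into DFA for two or three participants, and each run both sets. If the gap follows the data, it comes from preprocessing, which is my bet.

Compare filtering, since low-pass filtering tends to raise the exponent and high-pass filtering lowers it, followed by nuisance regression, task regression and scrubbing. Compare series lengths too, in case either of you joined runs or cut out trials. Joining short task segments tends to raise the exponent above the intact-run value, though long blocks may behave differently.

If the gap follows the code, match window sizes, detrending order, overlap and fitting method, as defaults differ. Simulated white noise should give both of you about 0.5.

Then agree on one pipeline using intact runs, with linear detrending and windows from about 8 samples to a quarter of the run. Identical inputs and settings should agree to rounding error.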